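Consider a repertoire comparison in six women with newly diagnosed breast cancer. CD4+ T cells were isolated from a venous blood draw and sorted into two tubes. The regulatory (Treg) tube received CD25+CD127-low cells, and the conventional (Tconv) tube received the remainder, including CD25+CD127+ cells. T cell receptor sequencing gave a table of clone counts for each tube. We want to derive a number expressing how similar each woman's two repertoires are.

These cells came from blood, where CD25+CD127+ cells are mostly conventional memory or activated cells. Inside a breast tumor, that phenotype can carry an activated Treg program and share many clones with Tregs, so calling it conventional can inflate overlap. That expectation does not extend to blood, and the two tubes can be compared as sorted.

Each tube samples a population of clones. Let clone i have frequency pᵢ among Tregs and qᵢ among Tconv. Draw one cell from each population. Both belong to clone i with probability pᵢqᵢ, so the probability of any match is Σpᵢqᵢ.

Large clones make matches more likely, so we need a reference. Two draws with replacement from one population match with probability Σpᵢ² or Σqᵢ². Dividing by their average gives the Morisita–Horn similarity:

MH = 2Σpᵢqᵢ / (Σpᵢ² + Σqᵢ²).

It equals zero without shared clones and one for identical frequencies. Calculate it for each woman. Missorted cells also generate matches, so check whether measured impurity explains clones abundant in one tube but rare in the other.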